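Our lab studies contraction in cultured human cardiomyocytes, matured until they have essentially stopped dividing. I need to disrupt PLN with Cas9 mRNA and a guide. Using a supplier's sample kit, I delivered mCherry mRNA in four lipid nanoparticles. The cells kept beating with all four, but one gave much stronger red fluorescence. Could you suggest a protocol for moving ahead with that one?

What stands out is that you tested mCherry, a single transcript several times shorter than Cas9 mRNA, with no guide alongside it. Changing the payload can reorder formulations enough to overturn a severalfold fluorescence lead. The evidence is limited and comes from neurons, so your cardiomyocytes need a direct check before any sample is dropped.

Prepare all four with equal masses of Cas9 mRNA and one chemically modified PLN guide. A starting point borrowed from neurons is 125 ng total RNA for 20,000 cells in 100 µL. Run that and a reduced dose, which can separate candidates that plateau together, in at least triplicate.

Allow about two weeks before sequencing PLN, as indels may build slowly in nondividing cells. At each dose, take ratios of the mean indel fractions, and check survival and beating. Advance the best tolerated, strongest editor however faint its red signal was. Verify it using a new particle batch and an independent differentiation before scaling up, and settle any difference within batch variation on toxicity and cost.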